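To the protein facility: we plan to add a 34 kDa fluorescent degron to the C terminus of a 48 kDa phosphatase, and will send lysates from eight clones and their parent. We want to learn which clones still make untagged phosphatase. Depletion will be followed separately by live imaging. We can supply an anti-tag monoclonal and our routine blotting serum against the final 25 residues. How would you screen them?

Your modification sits right beside the site that one reagent recognises, and a detector can lose sight of a target changed in that way. A tail serum may give no band at all from a C-terminal fusion, even a denatured one with the full tail, probably because it requires the free end. An empty lane could then be mistaken for degradation.

That error requires you to be asking about the fusion, though. You are asking about untagged phosphatase, whose tail is unchanged. Whether or not the serum also shows a band at 82 kDa, the answer lies at 48 kDa.

We'll therefore run an ordinary denaturing blot with your serum, since anti-tag cannot see native protein. We'll include the parent and a loading control, and report which clones have a detectable 48 kDa band.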